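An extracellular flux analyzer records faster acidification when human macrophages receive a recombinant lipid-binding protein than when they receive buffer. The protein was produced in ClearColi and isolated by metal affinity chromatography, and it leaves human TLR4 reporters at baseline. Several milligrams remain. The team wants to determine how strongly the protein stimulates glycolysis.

Macrophage activation increases glycolysis, so the trace reflects both the protein and any accompanying bacterial stimulants. Subtracting buffer cannot separate them. A negative TLR4 test excludes only one class, leaving others such as lipoproteins.

It follows that we must lower the contaminants while holding protein constant. Polymyxin B resin can do the former, possibly because they associate with lipid IVA. Mix protein at 1 mg/ml in phosphate-buffered 150 mM NaCl, pH 7.4, with twice-washed resin, 200 µl per milligram, for 8 hours at room temperature. Discard the beads, sterile-filter and remeasure protein to match doses. Validation is sparse, so first test stability and recovery at small scale.

Verification requires a detector that sees the contaminants. CD14 probably amplifies their signal, and a strong synthetic lipopeptide response is no substitute for it. Therefore, titrate treated and untreated protein on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, seeking buffer-equivalent signal at the assay dose.

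Finally, since some contamination may persist, repeat the flux measurement against identically treated empty-vector material.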